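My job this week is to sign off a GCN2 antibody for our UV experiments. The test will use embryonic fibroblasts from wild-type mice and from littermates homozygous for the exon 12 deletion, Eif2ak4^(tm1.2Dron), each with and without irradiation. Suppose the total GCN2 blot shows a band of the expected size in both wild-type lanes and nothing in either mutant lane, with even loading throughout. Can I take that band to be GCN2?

Most people would read the mutant lanes as a true negative and accept the band, and that is my first instinct too. Is there anything about these cells that should stop me?

The time to hesitate is when the supposed null is a splice-site substitution whose reputation comes from a blot of some other cell type. Such a mutation leaves the coding exons intact. The Atchoum allele of this very gene was reported blank in macrophages, yet it gives a GCN2 band in embryonic fibroblasts, probably because the damaged donor still lets some transcripts yield protein.

My cells carry the exon 12 deletion, though, so nothing depends on how badly a donor site is weakened. Fibroblasts with this allele show neither total nor phosphorylated GCN2, with or without UV. They are the very control I would send for if I doubted a splice mutant. The wild-type lanes would show that the antibody works, and even loading would exclude a missing sample.

Given that pattern, I'll call the band GCN2 and approve the antibody for these blots.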